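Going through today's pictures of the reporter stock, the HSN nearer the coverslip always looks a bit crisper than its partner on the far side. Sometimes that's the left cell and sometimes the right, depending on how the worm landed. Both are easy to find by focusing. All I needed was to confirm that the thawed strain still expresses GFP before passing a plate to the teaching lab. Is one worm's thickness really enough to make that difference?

Yes, one worm's thickness is plenty. An adult is roughly 50 to 80 µm across, and light from the far HSN passes through tissue and eggs that scatter and blur it. Worms usually lie on one side or the other, so the crisper cell switching with how the animal landed is just what you'd expect.

You've confirmed that the strain expresses GFP, so go ahead and pass the plate along. The students may appreciate knowing to look near the vulva in young adults and focus through to find the second cell.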